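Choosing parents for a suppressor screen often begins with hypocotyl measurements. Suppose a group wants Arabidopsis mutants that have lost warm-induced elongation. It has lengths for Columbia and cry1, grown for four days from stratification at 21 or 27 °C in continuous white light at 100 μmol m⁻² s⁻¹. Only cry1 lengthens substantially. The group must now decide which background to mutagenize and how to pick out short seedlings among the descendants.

Most people would choose cry1, reasoning that removing an inhibitor of PIF4 always enlarges the response. Its advantage, however, depends on the conditions. CRY1 masks the response in young, brightly lit seedlings, but in dim light or after cool pre-growth, cry1 gives a smaller percent increase than wild type. Columbia is a suitable parent once intensity, schedule and day length are matched.

For continuous light or long days, screen at about 10 if warming begins at germination, expecting roughly two and a half times the cool length. To retain 100, precede four days at 27 °C with four at 21 °C, which should more than triple length relative to cool controls. With 8-hour days, a week at 150 can give a strong response without pre-growth.

The evidence for these settings is limited, so test both parents at several intensities before mutagenesis. Use at least 30 seedlings per group and three biological replicates, and calculate 100 × (warm mean − cool mean)/cool mean. Inspect absolute lengths as well, set the selection cutoff below the parent's warm range, and retest candidates at both temperatures in that same regime.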